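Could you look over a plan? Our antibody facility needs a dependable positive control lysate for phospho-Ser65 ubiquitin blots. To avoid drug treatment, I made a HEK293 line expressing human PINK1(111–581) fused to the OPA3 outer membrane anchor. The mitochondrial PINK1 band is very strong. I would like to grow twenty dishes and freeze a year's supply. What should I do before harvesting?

Test one dish first, because this lysate may be blank for phospho-ubiquitin. Anchored PINK1 can accumulate without detectably phosphorylating ubiquitin or Parkin, and depolarization is unlikely to rescue it. The anchor probably bypasses the TOM import complex engagement that activates the kinase. Reports of Parkin recruitment by such fusions do not predict your blot.

1. Express your fusion, wild type, kinase-inactive D384A and HSP60 presequence–PINK1(111–581) at controlled levels in knockout cells. Keep Ile111 onward, since the predicted helix starting there packs against the C-terminal extension.
2. Give each line vehicle or 10 µM CCCP for three hours, and verify depolarization by OPA1 cleavage.
3. Probe separately for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. Correct for mitochondrial loading, then scale to treated wild type.
4. Choose your production line by its phospho-ubiquitin signal. CCCP-treated wild type is the simplest likely choice.

Experience with anchors differs among labs, so let this pilot decide. If yours is positive, titrate its expression and compare phosphorylation with Parkin recruitment before relying on it.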